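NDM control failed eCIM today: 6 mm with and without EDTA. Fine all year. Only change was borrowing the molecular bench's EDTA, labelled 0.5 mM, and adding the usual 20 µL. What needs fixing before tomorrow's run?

The EDTA stock needs to be 0.5 M, so the borrowed one is 1,000 times too dilute if its label is right. Adding 20 µL to 2 mL of broth gave about 5 µM instead of 5 mM, leaving NDM free to destroy the meropenem in both tubes.

Get 0.5 M EDTA at pH 8.0, or dissolve 18.6 g of disodium EDTA dihydrate in about 80 mL of water, adjust to pH 8.0 with NaOH, make up to 100 mL and sterilise. It will only dissolve as the pH approaches 8, which takes roughly 2 g of NaOH pellets. Then use your usual 20 µL.

Today's eCIM results are invalid, so hold them and correct any released as serine carbapenemase. The mCIM results stand if their own controls passed. Subculture the isolates and your NDM, KPC and negative controls today so that you have fresh growth for the repeat.

The NDM control should gain at least 5 mm tomorrow. If it still fails with the correct stock, recover a fresh control from the freezer and test urgent isolates by PCR or lateral flow.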